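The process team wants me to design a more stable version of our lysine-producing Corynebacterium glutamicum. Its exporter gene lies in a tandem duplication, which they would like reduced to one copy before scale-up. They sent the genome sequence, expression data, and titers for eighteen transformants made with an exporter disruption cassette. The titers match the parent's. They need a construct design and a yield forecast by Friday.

My forecast depends on whether those transformants ever tested what we plan to remove. Collapsing the repeat leaves one gene behind its native upstream region and eliminates the junction. If that junction drives the second copy strongly, we could lose much of our export capacity. Eighteen normal titers would give no warning if every cassette sat in the first copy, which can happen even with identical targets.

I will therefore type each clone first, using a cassette primer with an outer-flank primer for copy one and a junction-spanning primer for copy two, and verify that both repeat units remain. If both knockout classes exist and keep their titers, the proposal is much safer.

If second-copy knockouts are absent, I will check whether transcript greatly exceeds twice the single-copy level. I will also compare promoterless, native-promoter, and junction-plus-promoter reporters, watching for growth burden. A strong junction signal would argue for keeping that region ahead of the remaining gene, though it would not prove the need.

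Friday's forecast will be conditional, and I will ask that we build and measure the single-copy strain before scaling up.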